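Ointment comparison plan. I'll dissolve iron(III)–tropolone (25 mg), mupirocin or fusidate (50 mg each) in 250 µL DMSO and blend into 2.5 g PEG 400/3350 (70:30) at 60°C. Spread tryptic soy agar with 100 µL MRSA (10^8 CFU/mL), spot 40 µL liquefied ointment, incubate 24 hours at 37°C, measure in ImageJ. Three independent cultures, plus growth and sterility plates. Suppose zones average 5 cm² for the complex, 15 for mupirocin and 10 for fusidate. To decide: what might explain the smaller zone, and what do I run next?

I'll start with what lands on the agar. Each spot holds roughly 0.4 mg of complex or 0.8 mg of antibiotic, plus about 4 µL of DMSO and 40 mg of PEG. The zones correspond to diameters of about 25, 44 and 36 mm.

Could the vehicle be clearing the lawn? Concentrated PEG draws water and may suppress growth directly under the spot. But a 5 cm² zone overlies roughly 2 mL of agar, giving averages near 0.2% DMSO and 2% PEG, with less at the edge. Osmotically tolerant S. aureus would need many times those levels to stop growing. The base is also common to all three, so it is an unlikely explanation for either the zones or their order.

The complex is at half the dose, but zone area grows roughly with the logarithm of dose. For a small molecule diffusing over the few hours before the lawn establishes, I estimate that doubling adds around 1 cm², well short of the gap.

What else does the complex experience? Brief warming to 60°C should be tolerable for such a stable chelate. However, it is neutral and poorly water-soluble, so as DMSO and PEG disperse, some may precipitate near the spot. The medium could also bind some or exchange its iron. Limited delivery could therefore shrink the zone considerably, while mupirocin and fusidate remain inhibitory far out because susceptible strains respond to well under 1 µg/mL.

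I would read the smaller zone as real activity, probably limited by a higher MIC and poorer delivery through agar, with a small contribution from dose. Next I'd run broth MICs for all three, then an equimolar ointment dose series with a vehicle-only spot, looking for coloured precipitate. A comparable MIC with persistently small zones would point to delivery, while a much higher MIC would point to lower potency.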